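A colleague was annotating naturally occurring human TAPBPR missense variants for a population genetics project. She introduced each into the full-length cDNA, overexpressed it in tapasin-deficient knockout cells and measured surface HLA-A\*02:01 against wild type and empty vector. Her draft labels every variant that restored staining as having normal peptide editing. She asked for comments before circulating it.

Retest the variants with their luminal domains attached to the HLA-G transmembrane domain, which permits surface expression. Her present constructs can hide editing defects: even TN6, a mutant unable to bind folded MHC-I, rescues with the native anchor and tail, probably through chaperoning of newly made molecules.

She should include wild type and TN6 in each format and express fluorescence as (variant − vector)/(wild type − vector). Once TN6 scores high natively but near zero when reanchored, chimeric rescue becomes a reasonable proxy for editing. Until then, her labels should say only that surface expression was restored.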